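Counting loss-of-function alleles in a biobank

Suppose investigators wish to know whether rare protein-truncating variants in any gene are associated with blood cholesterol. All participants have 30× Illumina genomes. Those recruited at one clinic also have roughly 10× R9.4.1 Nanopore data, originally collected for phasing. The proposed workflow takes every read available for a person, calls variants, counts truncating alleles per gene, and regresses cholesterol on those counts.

The association test depends heavily on which reads enter the caller. Many truncating variants are frameshift indels, and indels are what shallow Nanopore data damage most. The long reads offer competing alleles in homopolymers and short tandem repeats, obscuring an otherwise clear Illumina signal. Expect up to about three times the overall calling error, even from a network trained on this coverage. False and missed carriers weaken real associations. Because the extra errors would cluster in one clinic, they could also create spurious ones.

The sound course is to derive everyone's counts from Illumina alone, proceeding as follows.

First, verify each person's coverage on both platforms. Joint calling is attractive when short-read depth is below roughly 15×. At 30×, an overall improvement requires about 30× Nanopore as well, and genome-wide indels still favor Illumina. Duplicated genes can benefit at that greater depth, but the benefit cannot be presumed at 10×.

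Second, test the decision locally, since these boundaries are approximate and reports from different groups conflict. Reduce a truth genome that played no part in training to the biobank's depths. Generate short-read, long-read and joint callsets, and treat the better single-platform set as the baseline.

Third, evaluate SNPs and indels separately, over the whole genome and inside homopolymers, tandem repeats and duplications. For each category, compute

error ratio = (1 − joint F1)/(1 − baseline F1).

Only a ratio below one in the categories that feed the gene counts justifies joint calling. Repeat the evaluation for any new chemistry or caller, or for any scheme that mixes callsets by region.

Fourth, apply the chosen pipeline uniformly, annotate rare truncating alleles, and sum them per gene.

Finally, fit the regression with the usual covariates, including ancestry and clinic. Compare frameshift counts per person across clinics before interpreting any association.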